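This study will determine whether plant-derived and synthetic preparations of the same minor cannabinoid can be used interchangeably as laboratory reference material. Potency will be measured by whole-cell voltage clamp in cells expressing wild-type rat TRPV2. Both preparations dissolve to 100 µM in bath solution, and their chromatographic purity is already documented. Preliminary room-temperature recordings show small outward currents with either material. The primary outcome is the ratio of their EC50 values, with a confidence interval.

**Eligible recordings.** Only cells primed with heat and then tested at a constant 42 °C will be analyzed. Unprimed responses to a weak agonist are too small, while primed responses at room temperature can rise for minutes, so timed readings would confound potency with speed.

Each cell, from its own coverslip and in calcium-free solutions, will be held at −70 mV and heated once without agonist to about 60 °C at 5 °C/s. A steep inward current must appear near 55 °C. After a stable baseline at 42 °C, it will receive 10, 30, 60 and 100 µM, each until the current plateaus. Intermediate concentrations will be added where responses change most.

**Estimation.** Baseline-subtracted currents at −100 and +100 mV will be fitted separately to I = Imax/[1 + (EC50/c)^h], with concentration c and Hill coefficient h. The difference in mean log EC50 and its interval will be back-transformed to a ratio. Curves still rising steeply at 100 µM will be reported as unresolved.

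**Interpretation.** Values are apparent potencies for primed channels at 42 °C. Because support for this procedure is limited, identically heated vehicle and untransfected controls will be inspected for drift and leak.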